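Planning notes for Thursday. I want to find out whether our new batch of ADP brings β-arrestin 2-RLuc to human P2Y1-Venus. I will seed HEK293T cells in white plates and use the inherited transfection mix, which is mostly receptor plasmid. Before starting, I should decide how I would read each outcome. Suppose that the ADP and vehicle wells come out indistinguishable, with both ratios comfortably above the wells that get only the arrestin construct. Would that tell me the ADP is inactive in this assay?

It would not, and the vehicle wells are my reason. That much BRET without ligand, in a receptor-heavy transfection, points to arrestin having been recruited already. High P2Y1 expression hides the response even to perfectly good ADP, so ordering another bottle would get me nowhere.

Could apyrase clear it? No, this baseline survives apyrase. It is probably spontaneous receptor activity, although nucleotides released locally might play a part. I do not need to resolve that, since lowering expression works either way.

I need three mixes, then: the inherited receptor amount, one tenth and one hundredth, with the same arrestin DNA in each. I will keep the arrestin-only wells and check that donor counts hold steady. Each mix gets vehicle, 10 µM ADP or 10 µM MRS2179, read at 15 minutes. If the inverse agonist brings my high baseline down and ADP starts working with less receptor, I will know that expression was masking it.

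I will judge the batch at the level with the clearest repeatable rise, and save the inherited mix for inverse agonists.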